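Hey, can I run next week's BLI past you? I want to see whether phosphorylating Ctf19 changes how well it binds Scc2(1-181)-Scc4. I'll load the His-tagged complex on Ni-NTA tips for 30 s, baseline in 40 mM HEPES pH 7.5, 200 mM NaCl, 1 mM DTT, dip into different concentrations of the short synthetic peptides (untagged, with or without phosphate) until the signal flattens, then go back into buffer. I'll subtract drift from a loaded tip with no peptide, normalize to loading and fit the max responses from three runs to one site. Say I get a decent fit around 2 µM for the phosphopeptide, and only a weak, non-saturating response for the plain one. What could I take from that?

My first thought is that BLI works best with protein-sized analytes, because it relies on binding adding appreciable optical thickness. Your peptides are perhaps 1–2 kDa against a complex of roughly 90 kDa, so I'd expect only a few percent of the loading signal at most. Drift could matter at that scale, but you subtract it with a loaded tip, and leftover drift would hardly produce a reproducible saturation curve for just one peptide. The two are also nearly identical in mass, so size can't explain their difference.

The method also assumes that the analyte ignores the sensor, and your reference doesn't test that. Could the phosphate bind free nickel sites? Phosphopeptide capture normally uses hard ions such as iron or gallium, whereas Ni-NTA binds phosphate poorly. To mislead you, it would have to bind with low-micromolar affinity at pH 7.5 in 200 mM salt, which seems unlikely. Histidines could stick, but both untagged peptides share the same sequence, so the weak plain-peptide response limits that contribution. An unloaded tip in the highest phosphopeptide concentration would confirm this cheaply.

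I'd take your result as good evidence that phosphorylation strengthens direct binding of this Ctf19 segment to Scc2(1-181)-Scc4, with an apparent Kd around 2 µM, provided your concentrations bracket that value. I'd report the plain peptide as binding too weakly to quantify over the tested range, without fitting a Kd or quoting an exact fold change. Affinity for full-length Ctf19 in the kinetochore could differ, but I'd run this as planned.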